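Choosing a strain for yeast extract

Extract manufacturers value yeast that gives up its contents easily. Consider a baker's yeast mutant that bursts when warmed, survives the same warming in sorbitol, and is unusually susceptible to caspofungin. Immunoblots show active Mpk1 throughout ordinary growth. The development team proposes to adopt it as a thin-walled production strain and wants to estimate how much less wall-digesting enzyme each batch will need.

The strain may actually need more enzyme. A cell that retains glycerol develops high internal pressure and fortifies its wall in response. It depends on continued glucan synthesis, bursts under added heat stress and benefits from external sorbitol, just as a weak-walled cell does.

Digestibility must therefore be measured directly. Wash exponentially growing cells, adjust them to about 0.7 A600 in water, and supply 150 µg/ml Zymolyase 20T. Plot the fraction of starting absorbance remaining over time, alongside the parent and enzyme-free suspensions. A slower decline than the parent's suggests fortification and argues against cutting the dose.

Two further tests establish the cause, because digestibility is not mechanical strength. Determine intracellular glycerol per unit of culture density without stress, using fps1Δ as the high reference. Then delete every copy of GPD1 and GPD2 in the mutant, since either gene can sustain glycerol production. Enzyme resistance, severalfold excess glycerol and loss of the original phenotypes together indicate a pressure problem. Easy digestion, ordinary glycerol and unchanged phenotypes support a defective wall.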